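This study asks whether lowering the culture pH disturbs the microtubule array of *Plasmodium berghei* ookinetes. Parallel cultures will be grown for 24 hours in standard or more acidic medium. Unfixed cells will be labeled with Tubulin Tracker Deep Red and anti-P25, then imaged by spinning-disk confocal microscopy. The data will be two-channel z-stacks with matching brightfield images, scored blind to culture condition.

**Preparation.** Both groups will be exposed to 250 µg/mL lysophosphatidylcholine for 2 minutes and washed before staining. Intact ookinetes of this age take up little or no dye, so direct staining could make normal arrays look absent on any microscope. Treatment, washing and staining will use PBS supplemented with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Cells will incubate with antibody and 1:2000 dye for 45 minutes at room temperature.

**Validation.** Because support is limited and findings differ between laboratories, we will first image a standard culture with and without treatment, looking for a gain in peripheral signal. If labeling is sparse, we will adjust dose and time to the gentlest combination that gives signal and preserves shape.

**Scoring.** Ookinetes will be selected by P25 and outline with the tubulin channel hidden. We expect incomplete labeling and will report its frequency in each group. Array patterns will be compared among labeled cells, while dark cells will be recorded as unassessable. Any apparent defect will require confirmation by fixed-cell immunofluorescence.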